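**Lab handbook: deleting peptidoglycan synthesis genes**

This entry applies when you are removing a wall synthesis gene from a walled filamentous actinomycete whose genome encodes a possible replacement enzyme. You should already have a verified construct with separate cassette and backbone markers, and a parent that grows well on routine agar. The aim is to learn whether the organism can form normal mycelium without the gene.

Recover the deletion on high-sucrose L-phase medium (LPMA), and use routine agar for the mutant only afterwards. Selection on maltose-yeast extract medium (MYM) makes Kitasatospora viridifaciens murG look essential, although MglA can replace it and established mutants thrive there.

1. Select at 30°C on LPMA containing 20% sucrose, adding antibiotic after about 20 hours. Keep plates for two weeks so that late colonies are not missed.
2. Select on routine agar alongside, ideally with a dispensable gene deletion, to distinguish medium effects from delivery failure.
3. Remain on LPMA while screening for cassette-resistant, backbone-sensitive colonies, because the second crossover removes the gene.
4. Check for intact copies by sensitive PCR, since cells carry several chromosomes.
5. Move verified isolates promptly to MYM, because continued osmotic stress can select wall-free variants. Compare their hyphae with the parent's after a week.
6. Test low-dose penicillin and ampicillin, with tetracycline as a control, to reveal hidden wall defects.

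The evidence covers one gene in one species, so your parallel plates matter. Walled growth still requires a working substitute.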